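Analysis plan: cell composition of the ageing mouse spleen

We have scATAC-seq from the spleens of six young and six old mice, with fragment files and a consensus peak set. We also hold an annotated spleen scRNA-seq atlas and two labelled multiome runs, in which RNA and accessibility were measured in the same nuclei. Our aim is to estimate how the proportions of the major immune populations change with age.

Misassigned cells distort proportions, so annotation comes first. We will transfer atlas labels through the multiome runs using gene activity, counting fragments over each gene body plus 2 kb upstream and normalizing multiome and query identically. Pairing permits peaks as input, but most go undetected in each cell, and pooling by gene probably gains more through reduced noise than it loses in distal enhancer detail. Because the evidence is narrow, we will predict each multiome run through the other with both inputs, keeping whichever gives lower mean per-type error before comparing per-mouse proportions.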